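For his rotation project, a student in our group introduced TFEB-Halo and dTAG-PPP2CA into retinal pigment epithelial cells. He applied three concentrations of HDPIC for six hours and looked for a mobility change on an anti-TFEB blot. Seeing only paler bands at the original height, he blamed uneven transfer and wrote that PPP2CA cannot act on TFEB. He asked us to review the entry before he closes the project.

He should try another tag pair before giving up on PPP2CA. This enzyme dephosphorylates TFEB rapidly when non-covalent BDPIC joins bromoTAG to dTAG, in either orientation. Chloroalkane compounds joining HaloTag to dTAG can instead reduce the amount of TFEB with increasing dose while leaving its mobility unchanged. His pale bands fit that behaviour, and a failure with one tag system cannot rule out the enzyme.

A sensible starting treatment for the new constructs is 100 nM BDPIC for two hours. He should then titrate each bridge in cells with matched levels of active phosphatase, inactive H118Q phosphatase or the recruiting tag alone. Dividing the full TFEB smear by a loading control will measure loss, while a lambda-treated sample will show where dephosphorylated TFEB runs. A shift counts only if it needs both the bridge and working enzyme. Weakening across all three lines points to depletion by the compound.

His notebook should leave the mechanism open, because destabilisation by covalent labelling is unproven. Any future substrate will need its own check.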